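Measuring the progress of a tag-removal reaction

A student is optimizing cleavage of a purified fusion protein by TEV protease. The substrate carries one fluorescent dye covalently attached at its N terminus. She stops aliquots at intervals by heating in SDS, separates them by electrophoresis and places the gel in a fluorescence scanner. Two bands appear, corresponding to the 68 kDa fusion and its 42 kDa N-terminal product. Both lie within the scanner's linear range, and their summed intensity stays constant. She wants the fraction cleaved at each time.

Band fractions represent molecular fractions when every form gives the same signal per molecule. That assumption needs checking on an immunoblot, where an antibody may detect a protein and its fragments with quite different efficiencies even though each retains the epitope. Such blots should be compared with an antibody-independent measurement before their intensities are read as proportions.

Here the signal comes from a covalent dye read directly in the gel. Each intact molecule carries one dye, as does each N-terminal product, and no antibody binding or membrane transfer intervenes. The ordinary calculation is therefore appropriate.

The student subtracts local background and calculates percent cleaved = 100 × P/(P + F), where P is product fluorescence and F is fusion fluorescence in the same lane. A product band three times as bright as the fusion band, for example, means 75% cleavage. She does not divide by molecular mass, because the number of dyes is independent of chain length. She then plots the percentages against time and selects the shortest incubation that gives the conversion she needs.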